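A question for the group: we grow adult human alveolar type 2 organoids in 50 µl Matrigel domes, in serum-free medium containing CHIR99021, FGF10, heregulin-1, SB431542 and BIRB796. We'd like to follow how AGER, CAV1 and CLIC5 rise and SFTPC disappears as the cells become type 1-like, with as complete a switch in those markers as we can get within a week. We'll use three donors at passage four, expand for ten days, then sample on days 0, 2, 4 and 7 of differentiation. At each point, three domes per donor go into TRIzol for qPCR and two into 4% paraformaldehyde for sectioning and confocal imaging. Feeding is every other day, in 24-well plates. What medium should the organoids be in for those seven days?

The simplest option is to withdraw the expansion factors. CHIR99021 sustains the Wnt signalling that holds cells in the type 2 state, and FGF10 and heregulin support their renewal, so all three should go. SB431542 and BIRB796 can go too, since TGF-β and p38 signalling can contribute to differentiation. But withdrawal only removes support for the old identity. In soft Matrigel, with little spreading or stretch, it risks lowering SFTPC without much gain in type 1 markers.

Adding 10% human serum is an established way to push adult cells further, and would be reasonable. However, its activity varies by lot and conversion can be patchy, whereas you want the fullest switch within a week. Plating on a stiff surface would help by activating YAP and TAZ, but would sacrifice the domes you intend to section.

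That mechanism suggests a better route. Nuclear YAP and TAZ drive the type 1 programme and oppose the type 2 programme, and inhibiting LATS1 and LATS2 activates them without a stiff substrate. A small molecule should readily penetrate a 50 µl dome. Could you simply add it to the expansion medium? That would leave opposing signals in place and risk cells expressing both sets of markers, so withdrawal is still needed. Forced YAP activity might also raise these markers without producing fully mature, thin cells, but your stated endpoint is the marker switch, so that does not change the choice.

I would use your serum-free base with its usual supplements, omit all five expansion factors and any EGF, and add the LATS inhibitor TRULI (LATS-IN-1) at a typical 10 µM. Collect day 0 first, rinse the remaining domes well to limit CHIR99021 carryover, and supply fresh inhibitor on days 0, 2, 4 and 6. I am fairly confident this gives a strong rise in AGER, CAV1 and CLIC5 and a steep fall in SFTPC, though less sure that SFTPC will vanish in every donor.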